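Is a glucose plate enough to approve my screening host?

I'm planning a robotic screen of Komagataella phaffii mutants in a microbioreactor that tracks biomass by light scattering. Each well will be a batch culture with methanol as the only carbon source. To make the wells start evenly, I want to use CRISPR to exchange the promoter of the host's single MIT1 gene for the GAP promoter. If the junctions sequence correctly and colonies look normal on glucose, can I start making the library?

Not yet. Your edit leaves one GAP-driven copy as the cell's entire supply of Mit1, and on methanol that is not enough. Alcohol oxidase and dihydroxyacetone synthase transcripts go down and growth is slow, perhaps through harm from the formaldehyde that persists in these cultures. Your whole library would inherit that handicap, and neither sequencing nor a glucose plate would reveal it.

If you really need constitutive expression, integrate a second GAP-MIT1 copy. Two restore normal methanol growth in your species. Confirm the number in two or three clones, then run them in the microbioreactor for several days alongside the unedited parent, using the exact methanol-only medium planned for the screen. If their curves fall behind, try one more copy, and abandon the swap if that fails.

Even with growth repaired, those two target genes will have lost their normal expression peak around 0.1% methanol, so a screen about methanol sensing calls for the unedited host. For a plain growth screen, make the two-copy host and build the library after it matches the parent.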